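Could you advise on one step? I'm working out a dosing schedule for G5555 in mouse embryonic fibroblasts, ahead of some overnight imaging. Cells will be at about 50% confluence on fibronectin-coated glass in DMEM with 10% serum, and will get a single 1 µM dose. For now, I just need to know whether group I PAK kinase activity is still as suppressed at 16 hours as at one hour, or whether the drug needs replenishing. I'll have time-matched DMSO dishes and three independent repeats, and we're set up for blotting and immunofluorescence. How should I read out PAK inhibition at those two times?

You need a signal that follows PAK catalytic activity and recovers promptly if the drug wears off. Phosphorylation of PAK's own activation loop is tempting, but G5555 competes with ATP, and an occupied kinase can still be phosphorylated at that site by other enzymes. Cell shape and phospho-cofilin are further removed, with substantial input from Rho and ROCK. A direct substrate is better, and MEK1 serine 298 is the usual choice for group I PAKs.

Would that site give enough signal in your cultures? Its phosphorylation is promoted by adhesion, so subconfluent fibroblasts on fibronectin suit it well. Serum also drives Raf, but Raf phosphorylates serines 218 and 222, which a site-specific antibody distinguishes. The phosphate on serine 298 turns over, so an hour should allow a clear fall, and returning PAK activity should restore it. The mark also records what happened inside the cell, whereas a kinase assay on washed immunoprecipitates would lose a reversible inhibitor.

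Over 16 hours the cells will become denser and remodel their matrix, which could shift the baseline or the amount of MEK1. Your time-matched DMSO dishes and normalisation to total MEK1 deal with that. Serum binding may reduce the free drug concentration, but it equilibrates quickly and is already reflected at one hour. Any later rebound could come from drug loss or cellular adaptation, though either would tell you that a single dose does not hold.

I would blot for phospho-MEK1 S298 and total MEK1, lysing directly on the glass with your normal phosphatase inhibitors, since detaching the cells would itself lower the signal. Express each ratio as a fraction of its matching DMSO value and compare the two times across your three repeats. If it is strongly reduced at one hour and similarly low at 16, image with a single dose; if it climbs back, replenish. I am confident this blot is an adequate basis for that scheduling decision.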